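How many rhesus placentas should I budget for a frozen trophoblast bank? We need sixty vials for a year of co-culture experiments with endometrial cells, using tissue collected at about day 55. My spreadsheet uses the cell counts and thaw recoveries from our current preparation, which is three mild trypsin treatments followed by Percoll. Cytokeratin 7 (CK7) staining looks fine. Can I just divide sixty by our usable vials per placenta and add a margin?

Extend your next preparation to eight digests and base the budget on rounds 4–8. Stopping at three for fear of fibroblasts can leave the best cells uncollected, inflating your animal numbers. Early material tends to be scanty, freezes poorly, and may be about half CK7/vimentin double-positive cells, which your stain cannot distinguish from the cells you want.

Set aside the first three collections. Do five more 30-minute agitated digests in 0.2% trypsin at 37 °C, quenching each supernatant with serum to 10%. Pellet, pool, filter and separate on 30%/65% Percoll for 20 minutes. Freeze the washed interface cells in 10% DMSO.

Thaw a sample, culture it for 24 hours and co-stain. Accept the batch if at least 90% of nuclei belong to CK7-positive, vimentin-negative cells. Stroma should be scarce at this stage.

Then divide sixty by the passing vials per placenta, allowing for thaw losses, round up and add your margin. The evidence for this window is narrow, so check the rounds individually with your trypsin before committing the budget.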